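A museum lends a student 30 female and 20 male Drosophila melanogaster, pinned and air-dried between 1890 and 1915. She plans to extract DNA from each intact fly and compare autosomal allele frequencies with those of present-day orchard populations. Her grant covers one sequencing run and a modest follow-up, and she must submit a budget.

In tiny dried insects, genome quality appears to depend more on preservation than on starting tissue mass.

**1. Which flies will probably need the follow-up?**

The females will. Their extra tissue looks like an advantage, but larger bodies may dry more slowly and decay longer. Even a 1 mg male can yield a good genome at this age, so she should favor males wherever she can choose.

**2. How much should she reserve?**

She should multiply each sex's count by its expected weak fraction, provisionally one third to one half for females and one tenth for males. That gives 10 to 15 females and 2 males, so most of the reserve goes to females. It pays to top up genomes below 10× depth or 80% breadth that still have unread unique molecules.

**3. How can she test this forecast?**

Evidence is limited, labs disagree, and the drying explanation is unproven. She should sequence shallowly first, compare insert length, mapped fraction and duplication between sexes within each collection, and reallocate accordingly.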